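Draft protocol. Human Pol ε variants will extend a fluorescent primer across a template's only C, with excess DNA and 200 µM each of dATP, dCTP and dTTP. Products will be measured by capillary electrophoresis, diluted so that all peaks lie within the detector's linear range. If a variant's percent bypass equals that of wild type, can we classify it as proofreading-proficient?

Comments. Saturated peaks could flatten differences, but your dilution takes care of that. More troubling is that one forced error stands in for all errors. If normal correction lets it through, abolishing correction adds no signal, however good the detector.

At C, wild-type Pol ε can match exonuclease-dead enzyme in bypass, inserting mainly A, which may go unproofread. Equal values could therefore put a defective variant in the proficient class. This may not hold in every laboratory, as results conflict, so build in a check:

1. Add an exonuclease-dead control, and match all enzymes by polymerase activity.
2. Prepare single-A, single-G and single-T templates, omitting the complementary nucleotide for each.
3. Use 200 µM of the other dNTPs and a several-hundredfold DNA excess.
4. Compare the controls on these templates and on C.
5. Classify variants on A, G or T, wherever the controls clearly differ.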